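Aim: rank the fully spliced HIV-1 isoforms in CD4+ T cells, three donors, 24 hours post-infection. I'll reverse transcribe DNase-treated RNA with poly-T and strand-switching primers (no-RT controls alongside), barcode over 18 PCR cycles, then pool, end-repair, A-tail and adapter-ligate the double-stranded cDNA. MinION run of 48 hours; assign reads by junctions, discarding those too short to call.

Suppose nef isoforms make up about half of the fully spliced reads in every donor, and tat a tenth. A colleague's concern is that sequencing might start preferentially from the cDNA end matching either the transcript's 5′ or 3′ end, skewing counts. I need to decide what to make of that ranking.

Ligation sequencing was designed for double-stranded DNA with two chemically equivalent ends, either of which can receive an adapter and lead a strand into the pore. Amplified cDNA has that property. Although the original RNA had a cap at one end and a poly-A tail at the other, PCR, end repair and A-tailing leave two ordinary ligatable ends, so reads should start from both in broadly similar numbers. Moreover, fully spliced HIV-1 isoforms share their first and last exons and carry the same primer sequences. Any preference for one end would therefore apply to nef and tat alike.

Orientation could still matter through incomplete reads. The junctions distinguishing these isoforms lie towards the 5′ end, so a read starting at the 3′ end must travel further before it can be assigned, and is more likely to be discarded. However, the distance to the informative region is similar for both groups, so this mostly reduces usable depth without changing their proportions.

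Counting also relies on comparable reverse transcription and amplification. These transcripts are all roughly 2 kb and share most of their sequence, with tat forms about 200 bases longer than the corresponding nef forms. That might modestly favour nef, but producing a fivefold gap from equal abundance through PCR would require about 9% more amplification in every one of the 18 cycles. That is implausible for such similar templates with adequate extension time.

The ranking should be accepted: nef isoforms are substantially more abundant than tat isoforms, at roughly half and a tenth of fully spliced transcripts in these cells at 24 hours. Preferential starting from one end would not explain the difference. Splitting the existing reads by orientation offers a simple demonstration for the colleague, and should give the same order in both sets.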